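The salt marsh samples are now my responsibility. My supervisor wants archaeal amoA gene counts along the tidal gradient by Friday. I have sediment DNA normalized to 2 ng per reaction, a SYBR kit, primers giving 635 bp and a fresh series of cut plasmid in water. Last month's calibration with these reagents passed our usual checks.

Passing calibration does not show that plasmid and sediment amplify alike. With this long product, my DNA-starved standards could lag, making the marsh counts too high. I will put non-target DNA into the master mix for every well, at 1 ng per 20 µL. Afterward, LinRegPCR can estimate baselines from the raw curves and give me each exponential slope of log10 fluorescence per cycle. I want 100 × (10^slope − 1) to match between standards and sediments. Support for this is thin, so I will first try my kit both ways.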